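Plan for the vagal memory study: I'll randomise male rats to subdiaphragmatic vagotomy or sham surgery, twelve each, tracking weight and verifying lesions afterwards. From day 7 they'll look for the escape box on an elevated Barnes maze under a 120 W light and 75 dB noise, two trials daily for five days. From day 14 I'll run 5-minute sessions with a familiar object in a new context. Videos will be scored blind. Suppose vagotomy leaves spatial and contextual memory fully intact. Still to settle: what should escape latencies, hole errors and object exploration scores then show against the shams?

Let's ask what could move these scores if memory is intact. Vagal signals can influence anxiety, so our lesioned rats might be less eager to escape or differently inclined to approach objects. To mimic memory loss, though, that shift would have to make them wander past a hole they remember, or change which object they prefer. Bright light and noise give both groups a good reason to escape, and a general change in exploration largely cancels when we score preference as a share of total object time. We would expect any effect to be modest.

We also have gastric stasis and weight loss, which could slow rats at day 7. That would lengthen latencies more than it would add wrong holes, and it should be small in animals whose weight has stabilised. Running speed and total exploration from our videos will show whether it matters.

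So we should expect the groups to look alike. Latencies and hole errors should fall over the five days along overlapping curves, with at most a small latency offset. Both groups should show similar renewed interest in the familiar object in its new context and, if a context-matched object is alongside, a similar preference for the mismatched one.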